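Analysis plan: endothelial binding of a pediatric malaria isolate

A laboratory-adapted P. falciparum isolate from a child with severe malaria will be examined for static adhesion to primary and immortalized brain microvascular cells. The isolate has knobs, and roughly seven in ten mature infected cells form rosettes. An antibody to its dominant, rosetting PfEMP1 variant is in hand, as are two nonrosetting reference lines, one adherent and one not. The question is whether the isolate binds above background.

Rationale. Parasites will be introduced as unpurified rings so that they already lie against the endothelium when PfEMP1 emerges. An hour's exposure to trophozoites could miss real binding, probably because rosettes cover the infected cell. Magnetic purification produces nonbinding aggregates, mechanical disruption lasts only moments, and heparin may inhibit the interaction being measured.

Preparation. Endothelium will be seeded on eight-well slides coated with fibronectin at least 48 hours early, to exceed 70% confluence. Rosetting will be scored one cycle before use and must reach 60%.

Coculture. Each well will receive 500 µL of synchronized rings in endothelial medium lacking heparin, at 1% hematocrit and 5% parasitemia. Incubation will run overnight at 37°C under 5% CO₂. Preliminary smears will establish that growth is normal and when pigmented trophozoites appear, which sets the endpoint.

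Removal of unbound cells. Adhesion is too delicate for manual rinsing. With chambers detached, slides will spend 30 minutes face down on small supports in a dish of warm RPMI without bicarbonate, pH 7.2, so that free cells sink away.

Readout. One hour in 2% glutaraldehyde will precede Giemsa staining. Intact rosettes are not expected after fixation. At least ten prespecified fields will be read, with density calculated as summed bound infected cells divided by summed area in mm². Occasional endothelial cells may carry clusters of 10–20, so unstable estimates will prompt further fields.

Validation. Experience with this design centers on a single line and is mixed elsewhere, so the investigator must confirm its performance here. The isolate and both references will be run from rings and from trophozoites under identical washing. Immunostaining will establish whether attached cells carry the rosetting variant.

Interpretation. The isolate will be compared with the matching nonadherent reference on each cell type. Primary cells may support less binding. Higher counts overnight would not prove shielding, since duration and medium also change, and static binding would not demonstrate adhesion under flow or sequestration in patients.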